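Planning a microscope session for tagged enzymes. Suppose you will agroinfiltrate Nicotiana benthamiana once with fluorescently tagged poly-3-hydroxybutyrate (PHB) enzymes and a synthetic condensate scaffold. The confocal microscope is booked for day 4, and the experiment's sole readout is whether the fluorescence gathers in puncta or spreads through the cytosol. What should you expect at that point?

A hasty reading of these images would go wrong only by treating them as a measure of polymer production. Cytosolic PHB can be undetectable on days 3–5, so polymer assays call for re-infiltration on day 5 and harvest on day 13. You are imaging reporters, however, and days 3–5 are when their expression peaks. Expect good fluorescence, with puncta if the enzymes are recruited and a diffuse signal if they remain free. Include a scaffold-free control for comparison, infiltrate once and keep your day-4 booking.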